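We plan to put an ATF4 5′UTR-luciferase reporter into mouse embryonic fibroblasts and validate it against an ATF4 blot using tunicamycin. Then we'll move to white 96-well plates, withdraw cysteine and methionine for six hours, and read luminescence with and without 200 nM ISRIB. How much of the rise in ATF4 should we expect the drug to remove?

Notice that you will validate your measurement under one stress and rely on it under another. A stand-in shares only some of the controls that govern the real thing, so the two can separate when conditions change. Your luciferase reports translation through the ATF4 leader, but misses the native gene's transcription and the protein's turnover. Starvation may also restrict synthesis of luciferase itself.

In HEK293T cells, the readouts agree under tunicamycin, yet under your starvation ISRIB can erase a weak reporter response while only partly reducing endogenous ATF4. The reason is unsettled. I would suspect the same in fibroblasts, in which case your plates would suggest total inhibition while induced protein remained. I can't give you a percentage.

To find out, run fed and starved fibroblasts with and without ISRIB, and take luminescence and blots together at six hours. Keep tunicamycin, with and without drug, as your reference for a full block. Look at the reporter's fold induction before normalizing, since losing a small rise proves little. Then calculate the fraction of induction removed for each readout separately, and take your answer about ATF4 from the blot.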